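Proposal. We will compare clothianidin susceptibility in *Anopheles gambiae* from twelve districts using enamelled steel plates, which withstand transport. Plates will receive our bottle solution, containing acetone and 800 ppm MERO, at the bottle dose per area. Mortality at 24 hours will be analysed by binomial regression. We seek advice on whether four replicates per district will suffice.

Review. Any power calculation assumes an informative dose, and yours is inherited from another format while depending on an adjuvant. Such formulations need not keep their activity when the setup changes, even at equal coverage.

With *An. stephensi* on glazed tiles, insecticides in plain acetone roughly keep their bottle potency, but those requiring MERO can be 10 to 200 times weaker. Since this is unexplained, I can only suspect it for your species and plates. If it applies, mortality will sit near zero everywhere, suggesting universal resistance and hiding district differences however often you replicate.

Before choosing a sample size, compare plates and bottles using a susceptible colony. Fix MERO first, as clothianidin on tiles is especially sensitive to it, trying 2000 ppm with MERO-only controls. Span 500 to about 0.006 mg/m² in fivefold steps, refine the curve, and provisionally adopt twice the LC99.9. Repeat on independently coated batches, and use their variation to set your replication.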